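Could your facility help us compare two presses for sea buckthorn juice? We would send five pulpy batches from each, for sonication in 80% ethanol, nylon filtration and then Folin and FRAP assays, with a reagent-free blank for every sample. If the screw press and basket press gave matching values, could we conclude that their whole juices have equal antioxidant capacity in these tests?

Most people would ask about the juice's own orange colour, but your sample blanks take care of that.

Our hesitation is that the conclusion covers more material than would reach the assay. When preparation removes a target-rich portion, results partly reflect how much each group lost. In crabs, one hormone sits in small parts of an organ that tears easily around the moult, so incomplete dissection can pass for hormone release.

Your missing portion would be the pulp on the filter, which probably keeps some reactive compounds despite sonication. In fermented sea buckthorn juice, prefiltering costs up to about a third of either signal, and we'd suspect losses in yours too. If one press makes a richer juice by passing more pulp, its advantage could vanish. A match would speak only for the clarified fractions.

We suggest reacting the uncleared extracts and filtering last, as centrifuging beforehand is no safer. We would resuspend each extract, complete the reaction, filter at 0.22 μm and read immediately, doing likewise for standards and blanks. Running a few extracts from each press in both orders should show whether their losses differ.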